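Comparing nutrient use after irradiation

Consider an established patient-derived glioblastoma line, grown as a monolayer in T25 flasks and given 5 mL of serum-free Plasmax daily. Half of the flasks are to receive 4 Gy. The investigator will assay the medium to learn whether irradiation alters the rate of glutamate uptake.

Some such cultures deplete the available glutamate, roughly 100 µM, within about three hours, and probably lack it for the day's remainder. Day-old medium then reveals only how much was provided. As laboratories report differing results, first sample at 0, 1, 3 and 24 hours, including cell-free flasks.

Where depletion is rapid, experience, rather than comparative testing, favours several samples within three hours. Take the initial linear rate of loss, subtract the cell-free loss, multiply by volume and divide by cell protein. Use this figure to compare irradiated and control flasks.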